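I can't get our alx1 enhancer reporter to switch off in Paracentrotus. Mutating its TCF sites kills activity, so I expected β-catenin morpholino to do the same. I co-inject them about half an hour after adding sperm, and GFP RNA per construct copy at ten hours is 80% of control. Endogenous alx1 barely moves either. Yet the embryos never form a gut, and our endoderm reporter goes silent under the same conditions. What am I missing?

You're probably injecting too late. Fertilization triggers a burst of β-catenin translation, and in Paracentrotus about 20 minutes of that is enough to activate alx1. The morpholino only blocks new synthesis. Endoderm needs hours of production, which explains the missing gut and silent endoderm reporter.

1. Inject morpholino and reporter into unfertilized eggs, then fertilize. Compare with siblings injected at your usual time, using a control morpholino for each.
2. Measure GFP per copy and endogenous alx1 at ten hours, and pmar1 around the 60-cell stage to confirm an early block. Include the TCF-site mutant as your baseline.
3. If alx1 persists, inject eggs with truncated cadherin mRNA to sequester the protein, titrating around 100 to 500 ng/µl. Dominant-negative TCF is the fallback.

If all three transcripts fall with earlier injection, the morpholino was simply acting too late. If the endogenous genes fall but GFP persists, your mutations may have disrupted another activator's site.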